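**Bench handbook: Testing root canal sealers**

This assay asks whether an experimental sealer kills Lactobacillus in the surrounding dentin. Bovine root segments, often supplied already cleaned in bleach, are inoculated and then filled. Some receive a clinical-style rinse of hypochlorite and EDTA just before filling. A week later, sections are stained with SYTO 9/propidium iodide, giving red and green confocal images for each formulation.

The critical detail is that hypochlorite touches the dentin before the sealer does. Particularly with EDTA, it can produce red staining without bacteria, strongest beside the canal and weaker deeper in. A sealer could get credit for this apparent killing.

1. Order unbleached roots and keep preparation hypochlorite-free, because the structural damage cannot be washed out.
2. Instrument under saline, sonically activate 17% EDTA, and flush with ultrapure water. Use the minimum exposure that opens tubules, to limit erosion.
3. Take uninfected segments through every rinse and sealer combination, since red/total may overestimate killing wherever hypochlorite remains part of treatment. Saline controls miss that background.
4. Image them alongside treated and untreated infected segments and untreated sterile ones, matching settings, depths and levels. Local measurement matters because the evidence is mostly one group's qualitative observations.
5. Score magnified bacterial signal within tubules only, since rings and diffuse color can come from matrix. Require almost no apparent killing in uninfected segments.
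6. If that check fails, record fluorescence as confounded and culture the dentin, because matrix staining cannot alter colony counts.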